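Bright dots of fluorescent protein mark where a starved plant root is starting to recycle its contents. Block the process and the dots can vanish, although the proteins remain on membranes, possibly spread over structures too small to see. Images then wrongly suggest that the proteins never arrived.

In the fly ovary, a genetic switch used to silence genes is usually mapped by making it drive a fluorescent marker. Yet some cells that stay dark still lose the targeted protein, probably because silencing takes less activity than visible fluorescence does.

In both cases, being seen requires more than being present or active, so the picture leaves things out.

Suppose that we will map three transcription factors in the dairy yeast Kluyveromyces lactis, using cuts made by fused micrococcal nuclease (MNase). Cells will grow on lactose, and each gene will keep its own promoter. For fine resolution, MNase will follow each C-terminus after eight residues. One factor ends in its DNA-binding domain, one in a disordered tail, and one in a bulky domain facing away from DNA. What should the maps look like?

A cut, like a dot or a glowing cell, needs something extra. In the microscope that is brightness, whereas here the bound protein must deliver its nuclease to DNA. The third factor is thus the likeliest to give an empty map and be mistaken for a non-binder. The second may cut on both flanks, because its tail probably sets the range regardless of the linker.

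These forecasts are tentative, resting on limited experience in Saccharomyces cerevisiae. There, reducing a linker from about 33 residues to eight need not improve resolution and can stop cleavage, probably by leaving MNase short of the DNA.

Build the common cassette with about 33 residues, mostly supplied by 3×FLAG. Test any short version beside it, protein by protein, for enrichment at known sites. Pursue one-sided cutting by tagging the end closest to DNA. Take sites and orientation from about 30 seconds of calcium treatment, and verify later peaks with weak motifs separately.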